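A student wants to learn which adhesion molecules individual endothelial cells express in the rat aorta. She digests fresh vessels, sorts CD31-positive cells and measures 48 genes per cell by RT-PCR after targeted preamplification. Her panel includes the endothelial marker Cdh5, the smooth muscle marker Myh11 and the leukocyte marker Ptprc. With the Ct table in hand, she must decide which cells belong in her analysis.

**1. Should she require Myh11 to be undetected?**

She should check its level first. Preamplification reveals trace transcripts, and fresh aortic endothelial cells can all carry weak Myh11, so that requirement could leave her with nothing. The evidence is limited and comes from mice, so she must test whether rats behave similarly.

**2. How does she decide how much Myh11 is too much?**

She profiles smooth muscle cells from the same aortas and plots Myh11 Ct for both groups. If nearly all candidates are weakly positive, she places a cutoff halfway between the two medians, provided it lands in a clear gap. Cdh5-positive cells stay if their Myh11 Ct is higher than that or undetected. Cells at muscle strength go, and overlapping cells are flagged. Ptprc can still exclude by presence if it lacks widespread background.

**3. What shows that the retained cells are endothelial?**

She needs independent genes from both lineages, validated in rat. Adgrf5 and Adgrl4 should generally be expressed, with the muscle genes Lgr6 and Mrgprf low or absent. Strong expression of both pairs suggests a doublet.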